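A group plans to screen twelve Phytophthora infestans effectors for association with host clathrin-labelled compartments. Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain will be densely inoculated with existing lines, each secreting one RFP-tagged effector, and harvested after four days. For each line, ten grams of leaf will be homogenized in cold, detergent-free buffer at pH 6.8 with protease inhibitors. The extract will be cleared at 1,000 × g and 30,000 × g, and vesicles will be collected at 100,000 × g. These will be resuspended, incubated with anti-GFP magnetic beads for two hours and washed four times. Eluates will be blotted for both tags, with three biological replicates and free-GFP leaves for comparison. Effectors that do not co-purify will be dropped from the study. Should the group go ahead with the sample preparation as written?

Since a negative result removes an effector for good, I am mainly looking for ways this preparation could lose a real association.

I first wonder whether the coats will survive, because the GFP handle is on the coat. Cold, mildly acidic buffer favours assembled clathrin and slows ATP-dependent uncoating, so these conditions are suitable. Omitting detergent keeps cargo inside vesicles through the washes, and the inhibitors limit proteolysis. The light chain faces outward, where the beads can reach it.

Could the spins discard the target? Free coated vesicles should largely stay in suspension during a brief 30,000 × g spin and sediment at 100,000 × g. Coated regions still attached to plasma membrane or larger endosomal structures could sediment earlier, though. Can I afford to lose those structures? The screen concerns clathrin-labelled compartments of any size, and in plants these include early endosomes, where internalized cargo arrives. An effector there could go out with the supposed debris while free vesicles still supplied plenty of bait. I would then mistake a discarded positive for a sound negative.

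I cannot work out from size alone which fraction matters more. Limited experimental evidence in this system indicates that the 30,000 × g material can supply most of the co-purifying effector, with little recovered at 100,000 × g. Blotting crude pellets can hide that difference, since both may contain both tags, so only a comparison after bead capture would show it here.

I would not proceed as written. I would resuspend the two pellets separately in the detergent-free buffer and put each through the beads, making the slower one the primary sample. My precautions are to run matching free-GFP controls for both, and to drop only effectors that are intact in the starting extract yet absent from both eluates. I expect stronger bands from the heavier fraction, though individual effectors could differ.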